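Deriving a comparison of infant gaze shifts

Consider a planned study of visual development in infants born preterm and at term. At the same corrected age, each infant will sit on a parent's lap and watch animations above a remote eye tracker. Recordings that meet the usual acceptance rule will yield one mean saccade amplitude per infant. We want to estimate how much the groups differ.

An infant on a lap can move out of tracking range, and one group may do so more often. An acceptance rule caps this loss without equalizing it.

Let Y be mean amplitude, G be 1 for preterm and 0 for term, and L be 100 × invalid samples / all samples. Fit by least squares:

Y = a + bG + error

Y = a′ + b′G + cL + error

Averaging the second equation within each group and subtracting gives b = b′ + cΔL, where ΔL is the group difference in mean loss. The ordinary estimate therefore contains a component associated with loss. The algebra cannot say whether that component is distortion or real behavior, and the fits' relative accuracy is untested, so b′ is a sensitivity estimate.

For children with and without ADHD in VR search, adding L can render a difference inconclusive even when L is mostly about 1 or below. Infants need their own check.

Whenever their loss differs, including through prematurity itself, report b and b′ with confidence intervals. Close agreement means the difference survives adjustment for overall loss. If b′ is much smaller or inconclusive, or the groups do not overlap in L, report the difference as entangled with tracking quality.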